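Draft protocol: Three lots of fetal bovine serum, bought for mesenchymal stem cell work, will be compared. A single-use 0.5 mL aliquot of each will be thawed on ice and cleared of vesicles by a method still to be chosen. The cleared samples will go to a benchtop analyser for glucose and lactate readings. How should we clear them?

Comments: Repeated thawing is the obvious worry, but single-use aliquots dispose of it.

Clearing particles can also remove things that are needed later. The customary 100 kDa membrane holds back most serum protein, including growth factors, which is why stem cells fed the filtrate may divide slowly. That loss matters only when the next step depends on protein. These samples feed no cells, and glucose and lactate are tiny, essentially unbound molecules that pass through with the water. Ordinary ultrafiltration suits the job.

1. Load each aliquot into a 100 kDa centrifugal unit.
2. Spin at the manufacturer's recommended speed.
3. Collect the filtrate and measure glucose and lactate as usual.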